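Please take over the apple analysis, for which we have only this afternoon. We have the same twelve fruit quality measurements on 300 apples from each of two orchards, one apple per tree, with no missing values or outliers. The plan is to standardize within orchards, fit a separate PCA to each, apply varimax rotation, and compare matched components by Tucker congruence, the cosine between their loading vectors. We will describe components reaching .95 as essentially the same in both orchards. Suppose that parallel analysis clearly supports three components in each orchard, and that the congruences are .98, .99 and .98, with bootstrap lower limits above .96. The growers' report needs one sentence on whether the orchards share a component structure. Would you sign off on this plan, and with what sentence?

Signing off depends on high congruence reflecting shared relationships among the measurements, rather than agreement manufactured by the method. The strongest case against this is that Tucker's coefficient is an uncentered cosine. If ripeness drove nearly every measurement in the same direction, two loading vectors could look alike merely because both were broadly positive, and choosing the best matches would flatter them further.

That mechanism could explain one high value for a general component, but it struggles to explain three. Varimax tends to concentrate each component on its own group of measurements, and even the weakest pair reaches .98. Three components allow only six pairings, which leaves little room for lucky matching. The orchards were also rotated separately, so neither solution was pushed toward the other.

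Unstable components are another possibility, since similar eigenvalues can let axes swing between samples. However, parallel analysis clearly supports three in each orchard, rotation resolves much of the ambiguity within that space, and instability would have pulled the bootstrap limits down. All remain above .96, beyond the chosen threshold. With one apple per tree, 300 trees per orchard and no outliers, neither repeated sampling of trees nor a few extreme fruits explains the agreement.

Standardizing does remove differences in orchard means and spreads, and congruence ignores the overall size of a loading vector. One orchard could therefore have sweeter apples, or a component that accounts for somewhat more variance. Neither would contradict a claim about which measurements vary together, and that is the question the report asks.

A shared structure is by far the stronger explanation, so the plan can be signed off this afternoon with high confidence and no further analysis. The sentence for the growers should read: “The two orchards show essentially the same three-component structure in the twelve fruit quality measurements, meaning that the same traits tend to vary together in both (Tucker congruences .98 to .99, with all bootstrap lower limits above .96).”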